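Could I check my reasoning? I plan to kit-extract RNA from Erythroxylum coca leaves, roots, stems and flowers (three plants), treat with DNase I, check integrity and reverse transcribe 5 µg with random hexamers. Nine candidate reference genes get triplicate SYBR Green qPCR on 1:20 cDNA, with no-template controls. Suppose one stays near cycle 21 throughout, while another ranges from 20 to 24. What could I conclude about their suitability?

The first thing I'd weigh is genomic DNA surviving the DNase, because your no-template controls wouldn't reveal it, and a constant DNA background could make a variable gene look steady. To do that at cycle 21, though, it would have to rival the cDNA signal. As a rough estimate, even 1% DNA by mass would put only tens to hundreds of copies of a single-copy gene in each well, appearing around cycle 30. That would be under 1% of your signal at cycle 21 and only a few percent at 24. A no-RT reaction for each tissue would confirm the margin, but I wouldn't expect it to alter the ranking.

I also considered what else comes through the preparation. Plant phenolics and polysaccharides can accompany RNA through a kit and inhibit the enzymes, while heating DNase in the presence of magnesium can fragment RNA. Your integrity check covers fragmentation if it follows any heating, and the 1:20 dilution reduces PCR inhibition, although it can't undo poor reverse transcription. However, these effects would tend to delay all the genes in an affected sample. One gene holding at 21 in the same cDNAs argues against them, since its expression would have to cancel the losses by coincidence.

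So your comparison supports the natural reading. With equal RNA input, single products and similar, good efficiencies, the gene near cycle 21 is stable relative to total RNA and is a good reference candidate for these four organs under your growth conditions. The other spans four cycles, or up to about 16-fold, and is unsuitable for normalising across these samples, although it might serve within one organ if its variation lies between organs. I'd compare all nine with geNorm or NormFinder and pair the steady gene with the next best from an unrelated pathway.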